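A fly geneticist would naturally suppose that a reporter glowing in some gut cells would glow wherever its pathway was active. But the standard reporter for Notch signalling misses the low activity of intestinal stem cells, which a different reporter picks up. Success with a strong signal says little about a faint one.

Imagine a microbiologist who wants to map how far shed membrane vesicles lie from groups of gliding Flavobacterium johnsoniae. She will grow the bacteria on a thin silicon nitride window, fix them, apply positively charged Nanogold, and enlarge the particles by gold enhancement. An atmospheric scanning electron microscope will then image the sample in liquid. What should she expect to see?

She too is asking a single label to reveal both conspicuous and slight targets, and the slight ones are liable to sink into the background. Her bacteria are the equivalent of the glowing gut cells, and her vesicles of the overlooked stem cells. She should expect handsome cells and filaments surrounded by deceptively empty space, suggesting that little has been shed.

Gold alone shows vesicles poorly, probably because too little metal settles on each. To map them she needs to follow it with a stain for their membranes: 2% osmium tetroxide with ferricyanide, then 1% thiocarbohydrazide to anchor a second round of osmium, then 2% uranyl acetate overnight and a two-minute treatment with lead citrate. She should allow two days, work in a fume hood, and confirm that purified vesicles are visible before calling any area bare.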